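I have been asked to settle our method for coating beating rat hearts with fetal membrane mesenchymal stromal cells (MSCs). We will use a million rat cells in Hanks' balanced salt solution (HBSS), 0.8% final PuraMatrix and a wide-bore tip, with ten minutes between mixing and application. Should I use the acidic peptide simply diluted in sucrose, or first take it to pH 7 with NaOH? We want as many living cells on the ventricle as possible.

The acid is what everyone will object to, but ten minutes is well inside the hour for which these MSCs tolerate the mixture's pH of 4–5.

I am more bothered that one option changes the very condition that keeps the carrier fluid. Remove that restraint all at once, and a self-assembling material can collapse into lumps, probably spending the assembly it needed for gripping tissue.

With NaOH, then, I would get compact aggregates and more dead cells within my ten minutes. The aggregates are the suspected culprit. I could sonicate them and recover viability, and a tilt test would reassure me, but the heart would shed nearly all that material within an hour. I would have traded dead cells for missing ones.

I will take the first option and add no base. Each heart gets 26 µL of 2.5% stock, brought to 40 µL with concentrated sucrose so that it contains about 10% sucrose. The cells, in 40 µL HBSS, go in only when the heart is exposed, and their salt starts gradual gelation. I will apply the mixture in drops and verify labeled cells after an hour with the chest closed.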